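Dear student,

A bead fixed to a spinning molecular motor often traces only a smudge. People prefer the beads that draw neat rings, and so throw away many real rotors, sometimes keeping a slower set. Testing the smudges for motion in a preferred direction shows which of them are turning.

Something similar happens when single mammary cells are grown in gel. Wells without a visible organoid get scored as empty, although replating their contents can produce colonies. A population that makes small clones is then mistaken for one with few progenitors.

Both habits admit only the cases that are easy to recognise, and those differ from the rest. I thought of them on reading your plan.

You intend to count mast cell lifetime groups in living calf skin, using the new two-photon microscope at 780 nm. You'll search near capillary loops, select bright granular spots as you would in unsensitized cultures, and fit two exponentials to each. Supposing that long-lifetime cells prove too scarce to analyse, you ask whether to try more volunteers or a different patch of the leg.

Either choice would keep the same entry requirement, and so lose the same kind of cell. Your bright spots are the neat rings and visible organoids, and the dim spaces between them are the wells that nobody replated. You could report a scarcity that your selection had created.

In forearm dermis at 760 nm, the culture brightness order is reversed: short-lifetime cells outshine long-lifetime ones about 2.5 to 2.7 times. We don't know why, so at your wavelength and site, on another instrument, I can only suspect the same.

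To find out, rescan the same fields with roughly triple the exposure and a lower threshold, at fixed, safe power. Inspect faint, round cells in collagen gaps, checking for granularity and a diameter near 10 µm. A rise in the long-lifetime fraction would show that you had been missing them. Measure both groups' brightness at matched depths, and if the long-lifetime cells are dimmer for you too, set your exposure and threshold from their counts.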